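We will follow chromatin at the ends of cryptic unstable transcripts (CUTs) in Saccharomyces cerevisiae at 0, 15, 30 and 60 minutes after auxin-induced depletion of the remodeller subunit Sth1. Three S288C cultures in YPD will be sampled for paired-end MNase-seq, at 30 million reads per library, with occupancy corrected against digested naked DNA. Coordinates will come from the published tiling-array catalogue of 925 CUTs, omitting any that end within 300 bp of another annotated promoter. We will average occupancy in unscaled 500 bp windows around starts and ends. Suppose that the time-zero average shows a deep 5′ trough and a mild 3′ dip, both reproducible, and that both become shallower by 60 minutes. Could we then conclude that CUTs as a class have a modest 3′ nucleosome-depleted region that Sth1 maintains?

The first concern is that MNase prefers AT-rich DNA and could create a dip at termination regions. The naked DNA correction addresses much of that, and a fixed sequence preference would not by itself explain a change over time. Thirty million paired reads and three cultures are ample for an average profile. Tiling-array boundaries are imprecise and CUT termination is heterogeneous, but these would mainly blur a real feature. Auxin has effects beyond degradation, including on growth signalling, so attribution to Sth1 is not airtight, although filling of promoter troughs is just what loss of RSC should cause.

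The remaining input is the list of coordinates. Would a set of CUTs identified another way give the same profile? The 925 entries are calls from one platform, and the promoter filter tests their surroundings without testing their instability. Stable transcripts commonly have nucleosome depletion at their 3′ ends, so an admixture of them could produce a shallow, reproducible dip that CUTs themselves lack.

Argument cannot establish that any such admixture exists. The warning comes from a small body of experimental evidence, in which CUTs defined by rrp6Δ RNA-seq show no distinct 3′ depleted region. The array catalogue's mild dip comes mainly from a minority of entries that sequencing does not confirm, although their true identity is uncertain.

The class-wide conclusion is therefore not yet justified. The averages should be rebuilt from CUTs that rise about twofold or more in existing strand-specific rrp6Δ RNA-seq relative to matched wild type, with unconfirmed catalogue entries plotted alongside at every time point. If only the latter retain the dip, the report should say that CUTs show no well-defined 3′ depleted region, since variable termination could still blur one. If confirmed CUTs retain it and it fills, an auxin-treated strain lacking the degron would be needed to attribute that change to Sth1.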